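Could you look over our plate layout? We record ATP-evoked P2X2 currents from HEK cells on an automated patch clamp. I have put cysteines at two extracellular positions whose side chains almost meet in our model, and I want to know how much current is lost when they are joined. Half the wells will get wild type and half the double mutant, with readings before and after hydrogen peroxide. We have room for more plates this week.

Add wells that receive 1 µM copper sulfate for about 40 seconds instead of peroxide, and run both single mutants with each reagent. Peroxide can strongly inhibit a channel through one unpaired cysteine. Wild type lacks that cysteine, so your layout would credit the damage to the link. Brief, dilute copper can join the pair while sparing the controls.

Check wild type first, since copper modulates some P2X receptors and this recipe rests on one pair in another channel. Also test 10 mM DTT alone for two to five minutes to detect existing bonds.

After copper, wash, record, and give 10 mM DTT for one minute. Look for a change confined to the double mutant that survives washing and reverses with DTT. Give the peroxide wells two minutes of DTT, because persistent extra loss in a single mutant signals a side reaction.

With R as blocker-sensitive current after treatment divided by before, linking inhibits whole-cell current by approximately 1 − R_double × R_wildtype / (R_single1 × R_single2). Use whichever reagent disturbs the controls least.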